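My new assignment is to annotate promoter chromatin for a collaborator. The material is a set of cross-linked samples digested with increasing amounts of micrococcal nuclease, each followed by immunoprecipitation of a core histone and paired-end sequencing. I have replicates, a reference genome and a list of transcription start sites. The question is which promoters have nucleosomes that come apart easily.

Most people would hunt for a nucleosome-sized peak that is present with little enzyme and gone with plenty. But the particles I want are cut internally even at the bottom of the series, so that peak may never appear. Widening the size window only buries their fragments under intact nucleosomes.

I need to call positions from the mildest sample's fragments below 140 bp. Crucially, I will select by length before normalizing, so that each size class in each digest becomes counts per million (CPM) of itself.

I will retain positions with at least five fragments that either avoid ordinary nucleosomes or show at least fourfold more short than 140–200 bp CPM in that sample. Then I will fit log2(short CPM + pseudocount) against log2(enzyme concentration), with the median of sample medians as pseudocount, and remove the GC trend. Strongly negative slopes within 200 bp upstream of a start site mark my promoters.

Support for this comes mostly from fly and yeast, so I should verify here that the short peaks sit inside mononucleosomal troughs and disappear with heavy digestion.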